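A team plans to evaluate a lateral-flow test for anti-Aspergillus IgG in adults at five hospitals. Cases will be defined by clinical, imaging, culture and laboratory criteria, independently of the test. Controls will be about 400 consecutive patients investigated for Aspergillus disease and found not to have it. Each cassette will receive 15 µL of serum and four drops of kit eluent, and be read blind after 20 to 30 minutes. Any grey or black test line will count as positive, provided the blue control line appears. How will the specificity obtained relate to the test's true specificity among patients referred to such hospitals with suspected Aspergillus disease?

Let's start with who ends up in our denominator. We have consecutive patients investigated for Aspergillus disease and found not to have it, which is the population we want to describe. Some will have antibodies from colonization or past exposure, and counting faint grey lines may add positives. But those patients would also test positive in practice under the same reading rule, so they belong in the true false-positive rate.

Next we ask whether missed disease could contaminate the controls. If 1% were undiagnosed cases and all tested positive, we would understate specificity by roughly one percentage point. A material bias would need several times that many, which seems unlikely after a combined clinical, imaging, culture and laboratory workup. Since diagnosis is independent of the cassette and reading is blind, neither result can steer the other.

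So we should expect the measured specificity to be close to the true specificity among such referred patients, with no substantial bias in either direction. The main uncertainty is sampling: with 400 controls, the 95% confidence interval would be roughly two percentage points either way at 95% specificity, or three points at 90%.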